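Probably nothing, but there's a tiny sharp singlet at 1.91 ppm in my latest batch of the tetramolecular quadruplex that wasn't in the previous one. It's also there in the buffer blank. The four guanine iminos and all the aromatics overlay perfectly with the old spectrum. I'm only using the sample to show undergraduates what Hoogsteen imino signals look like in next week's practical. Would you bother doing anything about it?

No, I'd use it as it is. A sharp singlet at 1.91 ppm is almost certainly a trace of acetate, and its presence in the blank shows that it came from the buffer or its handling. It is far from the iminos at about 10.5 to 12 ppm, and your overlay shows that the quadruplex is unchanged.

Keep the tube capped in the fridge and take a quick 1D before the practical. Save the blank spectrum too, because if a student spots the peak, you have a ready example of why we run blanks.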